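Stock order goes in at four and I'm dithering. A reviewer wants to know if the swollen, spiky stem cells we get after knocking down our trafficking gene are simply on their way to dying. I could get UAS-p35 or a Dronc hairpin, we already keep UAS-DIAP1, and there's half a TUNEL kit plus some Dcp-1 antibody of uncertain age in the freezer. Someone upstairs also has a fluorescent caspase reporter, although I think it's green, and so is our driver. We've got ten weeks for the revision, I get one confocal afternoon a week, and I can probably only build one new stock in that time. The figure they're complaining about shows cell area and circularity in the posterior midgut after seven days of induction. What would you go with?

Order UAS-p35 and make that your one stock. It blocks effector caspases directly and is a test reviewers recognise, whereas a negative result with a Dronc hairpin could just mean weak knockdown.

1. Use weeks one to five to get p35 and combine it with your RNAi, checking before ordering that the insertion is on a convenient chromosome. Meanwhile, test the TUNEL kit and Dcp-1 antibody on damaged guts, such as bleomycin-fed ones, and stain your knockdown in red or far red. Skip the green reporter, and check that the TUNEL label isn't green too.
2. In weeks six to eight, cross and induce for seven days. Compare control, RNAi, p35 and RNAi plus p35, balancing UAS dose with UAS-lacZ if you have a suitable line.
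3. Spend two confocal afternoons measuring area and circularity in 10 to 15 guts per group. Also compare circularity at similar areas, since larger stem cells tend to be more convoluted. Use TUNEL to check protection, as Dcp-1 staining can persist with p35.

If the cells are TUNEL-negative and remain more swollen and spiky than with p35 alone, you can say that the phenotype probably doesn't require apoptosis. If they recover, the reviewer has a point. Should delivery take more than two weeks, build with your DIAP1 instead, starting today. DIAP1 itself can enlarge these cells, so include a DIAP1-only group and treat similar swelling in both DIAP1 groups as inconclusive. Your p35-only group will show whether p35 does this too.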